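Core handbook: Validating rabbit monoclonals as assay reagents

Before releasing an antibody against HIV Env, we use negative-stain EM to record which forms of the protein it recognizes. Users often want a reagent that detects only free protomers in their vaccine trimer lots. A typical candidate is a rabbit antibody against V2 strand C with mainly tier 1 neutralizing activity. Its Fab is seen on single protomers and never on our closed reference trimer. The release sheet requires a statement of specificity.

Evaluate the candidate against a stabilized N156Q trimer before certifying it as protomer-specific. Env can spread into an occluded-open state while remaining trimeric, uncovering V2 surfaces that the closed reference conceals. An antibody to those surfaces could report assembled material as broken.

1. Obtain neutralization titers with and without N156. Because that glycan helps hold the apex shut, improved potency in its absence marks the antibodies worth taking further. Do not expect a benefit for canonical apex antibodies that prefer closed Env.

2. Build a map from the Fab-protomer classes and place it on closed and occluded-open structures. If only the closed structure blocks the Fab, the reference antigen is probably unsuitable.

3. Introduce N156Q into the soluble trimer, leaving other stabilization in place. This is the step that can make missing complexes plainly visible. Retain N160, since its loss can weaken these antibodies.

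4. Choose the affinity resin by a binding test. Some N156 variants are poorly recognized by PGT145, in which case 2G12 is an option for Envs that bind it. Size exclusion follows either resin.

5. Require intact trimers on a Fab-free grid. Changes at N156 can increase non-native particles, which would make a specificity test meaningless. Note any spontaneous opening.

6. Incubate trimer (10 µg) and Fab (36 µg) in 100 µL at 22°C overnight as a first condition. Dilute and fix with 0.08% glutaraldehyde for five minutes, then quench with Tris, concentrate and stain. Treat the matched parent identically to isolate the glycan's effect.

7. Fit both trimer structures and the protomer map into the new density. An unchanged epitope and approach angle on an intact trimer rules out the label "protomer-specific," though it does not show whether the Fab caused the opening.

This procedure has only modest, low-resolution support from macaque antibodies, so rely on your controls when applying it to rabbits. After a negative result, try a different Env strain, repeating steps 4 and 5.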